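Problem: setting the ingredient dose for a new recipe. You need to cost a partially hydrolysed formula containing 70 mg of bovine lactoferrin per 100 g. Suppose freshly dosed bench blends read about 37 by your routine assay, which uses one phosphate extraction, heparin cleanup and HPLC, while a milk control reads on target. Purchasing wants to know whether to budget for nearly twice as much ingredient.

Likely cause: The assay is probably undercounting. In some partially hydrolysed formulas, extracting once at pH 8 leaves about half the added lactoferrin unmeasured. Milk extracts well, so the control passes, and external standards make no allowance for the loss. Raising the dose on that basis would overfortify the product. The effect is not consistent between labs, so establish what happens in your recipe.

Diagnosis: Run three portions as they are and three with a further 70 mg/100 g. Give each two extractions in warm 200 mM phosphate at pH 8, with the handling described below. Divide the increase in the mean reading by 70. If this gives 90–110%, use the double extraction for your blends.

Correction: Below 90%, the following procedure restores most of the missing recovery.

1. Combine 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20. Set the pH to 6.0 using phosphoric acid.
2. Vortex 1 g of blend in 11.5 mL at 40°C, then shake for an hour.
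3. Spin for 20 minutes at 8000g and 4°C, and draw off the liquid without the fat.
4. As the target is under 100 mg/100 g, repeat with 11 mL. Bring the combined extracts to 25 mL.
5. Apply 5 mL to an equilibrated 1 mL heparin column. Rinse with 10 mL of 200 mM phosphate and elute with 5 mL of 50 mM phosphate plus 1 M NaCl, both at pH 8.
6. Measure by C4 HPLC at 280 nm. For a 1 g portion, multiply the eluate concentration in mg/mL by 2500 to get mg/100 g.

Decision: The improvement is known for fresh additions like these, while recovery after factory processing remains unsettled. Expect correctly dosed bench blends to read much nearer 70 with the appropriate extraction. Base the ingredient budget on that repeat result and discard the 37.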